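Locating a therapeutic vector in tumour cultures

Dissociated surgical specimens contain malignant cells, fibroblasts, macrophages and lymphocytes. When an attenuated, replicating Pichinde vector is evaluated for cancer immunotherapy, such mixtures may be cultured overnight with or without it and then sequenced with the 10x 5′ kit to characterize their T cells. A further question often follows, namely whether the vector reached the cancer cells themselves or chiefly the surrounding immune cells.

Begin with the reads already collected. Dismissing them because Pichinde RNA lacks a poly(A) tail overlooks how readily the kit's oligo-dT primer recovers it. In blood cell cultures, around a third of monocytes are detectably positive after a day without any change of chemistry.

The decisive step is to include the vector's NP, GP, L, Z and transgene coding sequences as genes in the human reference. Realign treated and untreated cultures, ideally at a depth of at least 30,000 reads per cell. Score any cell with a vector transcript as positive, and express positives as a fraction of each population in each specimen. Untreated cultures should have none. Dying cells can shed RNA, so tighten the threshold if treated lymphocytes or empty droplets carry appreciable signal.

Experience comes from blood cells, and sensitivity in tumour material is unknown. Pilot a few specimens against an independent readout, such as reporter flow cytometry, and turn to virus-specific primers only if evident infection yields little signal. A positive macrophage contains vector RNA but is not necessarily productively infected.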